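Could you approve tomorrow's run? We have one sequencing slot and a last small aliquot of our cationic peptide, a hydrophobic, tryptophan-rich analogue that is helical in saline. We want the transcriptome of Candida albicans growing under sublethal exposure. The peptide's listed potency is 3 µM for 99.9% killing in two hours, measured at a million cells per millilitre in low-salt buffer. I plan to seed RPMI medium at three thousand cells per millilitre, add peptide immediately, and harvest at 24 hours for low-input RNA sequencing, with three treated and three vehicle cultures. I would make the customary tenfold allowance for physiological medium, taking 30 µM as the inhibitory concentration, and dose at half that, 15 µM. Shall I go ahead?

The proposed 15 µM is sublethal only if RPMI weakens this peptide substantially, and the tenfold allowance is a convention that has not been measured for it. Without that allowance, the dose is five times a concentration that kills 99.9% of cells in two hours.

The case for the allowance is that salt screens the attraction between cationic peptides and the cell surface, and many lose much of their anticandidal activity in medium. This analogue, however, is hydrophobic, rich in tryptophan and helical in saline. Those features favour membrane insertion that depends less on charge, so it could retain much of its potency. Helicity does not prove this, but it makes the customary correction doubtful.

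Cell density pushes the same way. The planned inoculum is about 330 times lower than in the potency assay, so the fivefold dose supplies roughly 1,700 times more peptide per cell. Potency will not scale in full proportion, but membrane-active peptides are depleted by binding to cells, and sparse cultures are often more susceptible. Growth inhibition may also need less peptide than rapid killing.

Could anything rescue the dose? Adsorption to plastic and fungal proteases might lower exposure, but so few cells would secrete little protease before killing began, and no serum is listed to bind the peptide. Regrowth is no remedy either. A 99.9% kill leaves three cells per millilitre, whose descendants would report survival and recovery. Low-input library preparation could even make such a sample look like a success.

On balance, heavy killing seems more likely than sublethal growth, although salt protection remains possible. The run is not approved at a single 15 µM dose. Tomorrow should instead go to a small-volume twofold series, from about 0.1 to 30 µM, in the intended RPMI, plastic and inoculum, with colony counts at two hours and growth read at 24 hours. Small wells should use little of the aliquot. The three treated cultures should then receive the highest dose that slows growth without appreciable early killing, with the sequencing slot held until those samples exist.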